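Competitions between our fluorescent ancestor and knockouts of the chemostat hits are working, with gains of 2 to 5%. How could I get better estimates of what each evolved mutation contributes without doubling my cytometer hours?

I'd put the exact evolved alleles into the ancestor, barcode them, and compete them as a pool in the original chemostat conditions, with amplicon sequencing as the readout. Pooling buys replication without cytometer time. Your gains show that losing these genes helps, but even an early stop or frameshift can have a different effect from a deletion. Include barcoded knockouts in the pool to see which are fair substitutes.

Use three or four independently built, barcoded isolates per allele, plus several barcoded ancestors to define zero. Run three chemostats, sampling five times over 20 to 30 generations, before new mutants take over. Aim for a few thousand reads per barcode per sample, and fit the slope of the log ratio of mutant to ancestor against generations.

For just a handful of mutations, stay with flow for the rebuilt alleles and redistribute the effort. Start at 1:1 and collect about 20,000 events, since variation between cultures usually exceeds counting error by then. Trade intermediate time points for more independent competitions, sampling once after equilibration and again about 25 generations later. A 2% advantage moves a 50% share to roughly 62% in that time. Include unlabelled versus fluorescent ancestor to correct for marker cost.

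For the strongest hits, also revert the mutation in the evolved clone. If the loss there differs from the gain in the ancestor, its contribution depends on the other mutations.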